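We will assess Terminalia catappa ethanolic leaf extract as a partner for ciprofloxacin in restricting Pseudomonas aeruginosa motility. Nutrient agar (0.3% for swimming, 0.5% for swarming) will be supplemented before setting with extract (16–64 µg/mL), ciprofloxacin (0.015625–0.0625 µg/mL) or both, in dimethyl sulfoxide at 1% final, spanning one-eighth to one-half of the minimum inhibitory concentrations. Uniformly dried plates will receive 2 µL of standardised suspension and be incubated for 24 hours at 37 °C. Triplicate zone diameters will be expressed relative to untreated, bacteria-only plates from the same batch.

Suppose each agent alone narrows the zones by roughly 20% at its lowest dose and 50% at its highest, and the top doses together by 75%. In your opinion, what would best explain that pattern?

Your top doses each leave half the control diameter, so independent action predicts 0.5 × 0.5 = 0.25 remaining, exactly the 75% reduction you describe.

Because your reference plates lack DMSO, any solvent effect is credited to the treatments. However, DMSO stays at 1% throughout, so it cannot explain inhibition rising from 20% to 50% to 75%. P. aeruginosa generally tolerates that level well. Even a 10% solvent effect would leave corrected reductions of about 44% singly and 72% together, against 69% predicted. A vehicle plate would mainly sharpen your lowest-dose figures.

Soft-agar assays also assume that the cultures compared grow equally well, as motility mutants and their parents often do. Yours contain antibacterials, and two half-MIC doses together could slow growth appreciably. That probably contributes to the narrowing, especially at the top doses, although it doesn't alter how the effects combine.

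I think the best explanation is real, dose-dependent inhibition by both agents, combining roughly independently, with no evidence of synergy and little contribution from DMSO. I would describe it as reduced spreading, and check growth curves at the same doses before claiming a specific effect on motility.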